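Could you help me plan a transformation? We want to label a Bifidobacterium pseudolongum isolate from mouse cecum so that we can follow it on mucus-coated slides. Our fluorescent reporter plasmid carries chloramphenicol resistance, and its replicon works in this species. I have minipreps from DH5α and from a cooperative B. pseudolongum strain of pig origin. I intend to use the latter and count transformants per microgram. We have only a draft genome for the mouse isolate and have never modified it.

I would make a fresh preparation in dam⁻ dcm⁻ E. coli. Sharing a species name does not mean sharing restriction–modification systems, so the pig strain cannot be assumed to give even partial protection. Its methylation could make the plasmid perform worse than unmethylated DNA, possibly by supplying targets for enzymes that cut methylated sites. How often this happens is uncertain. DH5α also adds methylation of its own.

1. Verify the DH5α construct, retransform it into the dam⁻ dcm⁻ host, and purify it from there.
2. Grow the mouse isolate anaerobically in MRS with cysteine and 0.2 M sucrose to an OD600 of 0.3–0.4. Chill the cells, wash them twice in cold 10% glycerol, and concentrate them 75-fold.
3. Mix 100 µL of cells with 1 µg of plasmid and leave them on ice for 15 minutes. From this one batch, set up triplicates of unmethylated plasmid, pig-strain plasmid and no DNA.
4. Pulse for about 5 ms in a 1 mm cuvette. Begin at 1.5 kV, and expect that your isolate may need some tuning.
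5. Add 0.9 mL of broth and recover anaerobically for 2.5 hours at 37°C. Select for two to three days on 10 µg/mL chloramphenicol, provided that this suppresses untransformed cells.
6. Divide each colony count by the product of micrograms used and fraction plated. Use the pig strain in future only if its plasmid beats the unmethylated one.

If you still get too few colonies, identify the isolate's restriction systems and consider removing their recognition sites from the reporter. You could also build a matched donor by putting early stop codons into the isolate's restriction endonuclease genes while preserving the methyltransferase and specificity genes. Target enzymes whose sites occur on your plasmid. About 250 ng of plasmid from that donor can then go into the unmodified isolate.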